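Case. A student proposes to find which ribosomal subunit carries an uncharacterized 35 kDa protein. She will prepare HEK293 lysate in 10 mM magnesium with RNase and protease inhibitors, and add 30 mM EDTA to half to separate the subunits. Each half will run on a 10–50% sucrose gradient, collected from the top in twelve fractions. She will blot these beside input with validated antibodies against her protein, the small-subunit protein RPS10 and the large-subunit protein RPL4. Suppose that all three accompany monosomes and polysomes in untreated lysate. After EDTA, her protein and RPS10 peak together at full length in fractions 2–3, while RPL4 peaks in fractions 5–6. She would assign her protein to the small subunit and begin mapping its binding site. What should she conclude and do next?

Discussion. Her inference depends on EDTA doing only one thing, which is splitting ribosomes. But 30 mM EDTA against 10 mM magnesium also removes the ions that keep ribosomal RNA folded. The subunits loosen, sediment more slowly and can shed proteins, so I would ask where her protein would run if it had simply fallen off.

A free 35 kDa protein would stay near the top, plausibly in the first two fractions, and could reach the third through mixing or association with a partner. Her peak is in fractions 2–3 of only twelve. A protein released from the large subunit, or one that needs an intact ribosome, could therefore give much the same blot as a true small-subunit protein.

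Does RPS10 settle that? It shows only where RPS10 went. It may mark slowed small subunits overlapping the soluble material, or it may itself have been partly released. RPL4 in fractions 5–6 shows that the large-subunit core moved farther, but says nothing about what that core lost on the way.

Other explanations fare worse. Degradation is unlikely because the protein is full length, and the antibodies are validated. The untreated gradient supports ribosome association, but monosomes and polysomes contain both subunits and cannot distinguish between them. A longer spin with EDTA could show whether the protein is free, yet if it were, she would still not know where it came from.

She should conclude that the protein probably associates with ribosomes and that its subunit is unassigned. The small subunit remains possible, but I am confident these data do not establish it. Next she should split the ribosomes with puromycin and the lowest potassium chloride concentration that works, keeping a few millimolar magnesium. She should run them on a 10–30% gradient with finer fractions, using the absorbance trace to confirm that the 40S peak lies well clear of the soluble material. Salt can also strip proteins, so a signal at the top would remain uninformative. Mapping should begin only if her protein follows that resolved 40S peak.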